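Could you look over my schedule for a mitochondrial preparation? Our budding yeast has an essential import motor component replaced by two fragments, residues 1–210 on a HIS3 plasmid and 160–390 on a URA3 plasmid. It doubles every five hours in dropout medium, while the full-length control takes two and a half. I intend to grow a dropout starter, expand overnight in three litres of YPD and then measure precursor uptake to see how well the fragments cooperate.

Replace the YPD with medium lacking histidine and uracil, and keep both selections on every plate and in every flask.

Your fragments share about fifty codons, through which recombination could recreate the full gene. Such cells can drop a plasmid and thrive in YPD, making the fragments seem to cooperate better than they do. Their ratio to split cells multiplies by 2^[t(1/Tr − 1/Ts)], where t is time and Tr and Ts are the revertant and split doubling times. Using your figures as a guide, that is roughly thirtyfold a day.

1. Prepare 0.67% yeast nitrogen base with 2% glucose and supplements omitting histidine and uracil. Grow at 30°C.
2. Inoculate the main culture at OD600 0.05 and allow twenty hours to reach 0.8, provided that is still log phase.
3. Treat a control carrying both markers identically.
4. Probe each preparation beside that control with antibodies against both fragments. Discard it if full-length protein appears.

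Keep the blot even with selection. Reversion rates are poorly known, and recombinants might hold on to both markers.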